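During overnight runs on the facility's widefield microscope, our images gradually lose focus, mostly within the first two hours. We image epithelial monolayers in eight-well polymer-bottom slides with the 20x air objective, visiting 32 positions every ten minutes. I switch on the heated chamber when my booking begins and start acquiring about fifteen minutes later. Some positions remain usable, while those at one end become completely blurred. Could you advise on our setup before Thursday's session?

This is most likely thermal drift, because fifteen minutes is too short for the stage and objective to warm up. Ask the facility to switch the chamber on at least three hours before Thursday's booking, with the holder inside. Mount the slide with warm medium, let it settle for 30 to 45 minutes, and only then set focus at each position.

The blurred end suggests the slide is also tilting or flexing as it warms. Check that it sits flat, is clipped at both ends and has no tubing pulling on it. To distinguish the causes, revisit both ends after twenty minutes: similar shifts suggest general drift, while unequal shifts point to seating or uneven heating. If one end is blurred from the first frame, check that the software saves a separate Z for each position.

Use hardware autofocus at every position if available, testing it on the polymer first. Otherwise, run software autofocus in transmitted light over about 20 µm either side, checking that the circuit fits within ten minutes. Keep the chamber humidified, too.

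If you can't preheat, refocus after one and two hours, and collect five to seven planes about 3 µm apart so you can choose the sharpest afterwards.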